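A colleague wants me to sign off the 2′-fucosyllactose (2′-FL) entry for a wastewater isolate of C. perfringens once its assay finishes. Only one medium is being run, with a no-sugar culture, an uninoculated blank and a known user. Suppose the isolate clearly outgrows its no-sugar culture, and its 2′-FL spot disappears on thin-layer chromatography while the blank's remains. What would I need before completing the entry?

I should think about which way this assay can mislead. The familiar error is a missed user: C. perfringens stops growing early in glucose-free Reinforced Clostridial Medium and leaves most of the 2′-FL, although the same strains consume it in yeast-Casitone. Faced with that sort of negative, I would repeat in yeast-Casitone and see whether the sugar fell.

If it stayed negative despite a GH95 fucosidase gene, I would look up two things before making more broths: whether the enzyme has a secretion signal, and whether there is a fucosyllactose transporter with its binding protein. An intact gene plus either would make another attempt reasonable.

In the case I'm supposing, though, the sugar is gone and growth exceeds the control. The blank shows that incubation alone doesn't remove it, and the extra growth shows that the isolate benefits from it. There is no negative to explain, and neither a second medium nor a genome search could undo that observation.

On that outcome I'll record "uses 2′-FL", state the medium and incubation conditions, and sign.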